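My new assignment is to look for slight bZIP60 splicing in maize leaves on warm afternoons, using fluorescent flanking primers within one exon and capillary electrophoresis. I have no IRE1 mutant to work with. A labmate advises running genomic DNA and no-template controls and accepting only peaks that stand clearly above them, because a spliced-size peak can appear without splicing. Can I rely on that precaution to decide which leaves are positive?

Yes, I can use it to make those calls. In Arabidopsis, genomic DNA gives the faint spliced-size peak, so this control reveals signal that needs neither splicing nor reverse transcription. Comparing against it keeps that signal from being counted as IRE1 activity. It is not established that maize has the same background, but the control is cheap and will measure whatever my primers produce from unspliced DNA.

It does not cover reverse transcription, and subtraction assumes that DNA and cDNA give equal background. Without a mutant to test that, I will describe my results specifically as signal above the genomic DNA background.

I will prepare fresh maize genomic DNA, match it to the leaves' unspliced template input, and amplify several replicates along with a no-template tube. Samples and controls will share PCR conditions and a capillary run. If the empty tube gives the peak, I will clean up and start over.

My threshold will be three standard deviations above the DNA mean. Leaves whose uncorrected peaks exceed it count as positive, and the remainder go down as "not detected above background."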